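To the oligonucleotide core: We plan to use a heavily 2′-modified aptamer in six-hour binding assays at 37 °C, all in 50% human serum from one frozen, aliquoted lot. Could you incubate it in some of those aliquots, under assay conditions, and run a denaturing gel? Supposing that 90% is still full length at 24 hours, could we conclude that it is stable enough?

Reply: You would be resting a verdict on one batch of a biological material. That causes trouble when the batch stands in for others, whose activity may differ despite the shared label. Modified aptamers can have half-lives more than tenfold apart in different human sera, so for a drug candidate we would use several sera, sample from minutes onward and include a clinically validated aptamer.

Your test serum, however, is the very serum your assays will use. Whether it is unusually mild or unusually harsh, it supplies the exposure that the molecule has to survive.

So yes, that result would show adequate stability for these assays. Send the aptamer and aliquots, and we will compare the 24-hour band with a quenched time zero, using your one lot as requested.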